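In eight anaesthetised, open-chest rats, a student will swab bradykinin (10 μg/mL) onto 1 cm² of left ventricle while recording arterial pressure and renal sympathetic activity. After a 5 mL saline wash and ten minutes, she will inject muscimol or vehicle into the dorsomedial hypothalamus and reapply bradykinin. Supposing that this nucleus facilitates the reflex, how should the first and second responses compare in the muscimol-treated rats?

Muscimol inhibits neurons through GABA-A receptors, so it should remove whatever facilitation the nucleus supplies. The question is whether anything else in the sequence would change the second response enough to hide or imitate that.

Bradykinin can desensitize its receptors, and swabbing can irritate or abrade the epicardium. However, a brief, gentle application followed by washing and at least ten minutes of recovery should give broadly repeatable responses, particularly as residual peptide is rapidly degraded. Desensitization would have to remove much of the reflex to obscure the drug effect, and the vehicle rats would reveal it.

The saline also does more than rinse, since 5 mL at room temperature can cool a rat's heart and briefly alter its rate and afferent firing. A perfused heart should rewarm well within ten minutes, though, and both groups receive the same wash. Warming and draining it is sufficient.

Muscimol itself may lower resting pressure and nerve activity, which could distort responses expressed as percentages. Under anaesthesia this nucleus usually contributes modestly to resting tone, so I would expect a small shift. She can report absolute increments alongside the baselines.

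In the muscimol-treated rats, the second application should therefore produce smaller rises in renal sympathetic activity and arterial pressure than the first, while the vehicle rats should respond similarly both times. Expect attenuation with a residual response, because spinal and brainstem pathways remain intact, as does the opposite nucleus if the injection is unilateral.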